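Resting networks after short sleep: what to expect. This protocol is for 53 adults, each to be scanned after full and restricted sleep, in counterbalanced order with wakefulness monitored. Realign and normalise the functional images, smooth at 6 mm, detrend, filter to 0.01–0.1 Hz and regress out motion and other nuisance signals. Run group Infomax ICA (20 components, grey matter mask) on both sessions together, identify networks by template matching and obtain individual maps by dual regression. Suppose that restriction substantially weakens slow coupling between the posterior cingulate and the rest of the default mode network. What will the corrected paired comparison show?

My first question is whether the analysis could hide or manufacture this change. The filter keeps the slow fluctuations in which the coupling is supposed to weaken, and the posterior cingulate lies well within a grey matter mask, so neither step removes the signal of interest. The number of components does affect how networks are divided, but 20 usually gives a recognisable default mode network, sometimes split into anterior and posterior parts. Because both sessions share one decomposition, these settings would have to absorb most of the affected signal into another component to erase the difference. I would expect them only to shift its extent somewhat.

Next I wonder about the posterior cingulate contributing to the very time course against which it is tested. Dual regression estimates that time course from the whole spatial map, so a heavily weighted hub partly predicts itself. If it dominated its component, decoupling could appear mainly as weaker weights in the other nodes. At this coarse resolution, however, the component should also draw substantially on the angular gyri, neighbouring precuneus and often medial prefrontal cortex. That should soften a substantial effect without abolishing it, though I would inspect both parts if the network splits.

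Finally, sleepy people move more and may doze. Monitoring wakefulness and regressing motion address both, provided the regressors are filtered like the data so that they do not reintroduce noise. Residual artefact would have to be large and opposite in direction to cancel a strong change across 53 pairs, which seems unlikely.

I therefore expect the corrected comparison to show lower default mode connectivity after restricted sleep, with a significant cluster in the posterior cingulate, probably extending into the precuneus. Smaller reductions may appear in its partner regions, while the network itself should remain identifiable in both sessions.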